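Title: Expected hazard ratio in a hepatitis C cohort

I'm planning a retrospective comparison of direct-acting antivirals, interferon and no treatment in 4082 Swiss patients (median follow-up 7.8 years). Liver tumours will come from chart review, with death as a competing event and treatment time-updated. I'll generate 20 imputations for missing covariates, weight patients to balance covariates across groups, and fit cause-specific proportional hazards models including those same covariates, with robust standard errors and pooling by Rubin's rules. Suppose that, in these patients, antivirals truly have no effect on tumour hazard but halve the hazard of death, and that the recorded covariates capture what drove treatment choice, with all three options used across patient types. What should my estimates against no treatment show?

A cause-specific hazard is the event rate among patients who are still alive and tumour-free. Halving mortality keeps treated patients at risk for longer, so they can accumulate more tumours, but it adds person-time along with those events and leaves the rate unchanged. Time-updating treatment also assigns the wait before therapy to untreated time, avoiding an artificial survival advantage.

The weighting deserves a check, because it could distort the comparison if a few patients with very unlikely treatments carried enormous weights, or if the weight model were badly wrong. To manufacture a tumour effect or erase a twofold mortality difference, that distortion would have to be substantial. Here all three options were used across patient types, which limits extreme weights, and the recorded covariates capture treatment choice. Including the same covariates in the outcome model does not adjust twice in any harmful sense; it helps remove remaining imbalance. The likely cost of weighting is somewhat wider intervals, which the robust standard errors and Rubin's rules will reflect, given reasonable imputation models.

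The estimates for antivirals against no treatment should therefore be a cause-specific hazard ratio near 1.0 for liver tumours, with an interval that will usually include 1, and near 0.5 for death. Cumulative tumour incidence could be slightly higher with antivirals because more patients survive to develop one, which is fully consistent with those ratios. The stated assumptions do not determine the interferon estimates.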